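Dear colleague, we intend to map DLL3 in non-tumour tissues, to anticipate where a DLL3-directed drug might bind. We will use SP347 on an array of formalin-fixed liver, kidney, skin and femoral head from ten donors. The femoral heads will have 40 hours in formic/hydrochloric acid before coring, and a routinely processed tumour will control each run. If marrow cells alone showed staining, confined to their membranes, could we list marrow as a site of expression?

Dear colleague, when one sample in a panel stands out, ask whether it was also the only one prepared differently. Severe preparation can add apparent signal as well as take real signal away, and a control that bypasses the preparation is blind to both effects.

Your marrow is the only tissue to meet acid, and your control tumour never does. The run could pass perfectly while you attached an unfounded safety concern to the drug. A surface pattern would be particularly persuasive, since the surface is where the drug would bind.

Unfortunately, that is also the pattern which 24–48 hours of formic/hydrochloric acid can produce with SP347 in cells lacking DLL3. Real expression is typically granular and cytoplasmic, and the same treatment weakens it. The finding comes from cell lines and has no established explanation, so in marrow it is a reason for doubt and falls short of proof.

Enter such a result as indeterminate, without declaring the marrow either positive or clear. Then stain formalin-fixed marrow clot sections, which need no decalcification, preferably from the same donors. Also send known negative and expressing cell pellets through the full 40 hours, alongside formalin-only partners. List marrow as a site only if the undecalcified material supports it.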